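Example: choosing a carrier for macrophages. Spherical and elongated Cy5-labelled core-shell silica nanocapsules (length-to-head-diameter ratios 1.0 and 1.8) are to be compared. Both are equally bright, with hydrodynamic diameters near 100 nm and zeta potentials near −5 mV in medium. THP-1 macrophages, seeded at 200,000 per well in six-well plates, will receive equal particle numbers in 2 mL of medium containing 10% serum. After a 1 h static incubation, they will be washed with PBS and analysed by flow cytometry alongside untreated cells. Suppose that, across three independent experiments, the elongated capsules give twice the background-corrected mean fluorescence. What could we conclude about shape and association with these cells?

The comparison rests on both shapes reaching the cells at similar rates and giving the same signal once there. Particle number and brightness are matched, so twice the corrected fluorescence should represent about twice as many capsules per cell.

Delivery could still differ, because shapes that settle at different rates would supply unequal doses to the bottom of a static well. However, even solid 100 nm silica settles only about 20 to 30 µm in an hour, as a rough estimate, and capsules with a light core settle more slowly. Diffusion carries them roughly 200 µm in that time, in a medium about 2 mm deep. Transport is therefore mainly diffusive, and matched hydrodynamic diameters imply matched diffusion coefficients. Any difference in settling would shift the dose by perhaps several percent, far short of twofold. Large aggregates could change this, but the sizes measured in medium give no sign of them.

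The other consideration is that a PBS wash leaves some surface-bound capsules, which flow cytometry counts along with internalised ones. This would matter for a claim about uptake, but both populations properly count as association.

The supported conclusion is that the elongated capsules associate with THP-1 macrophages about twice as much as the spheres after 1 h in 10% serum. With size, charge, brightness and dose matched, shape is the reasonable explanation. Establishing how much of the difference is internalisation would require confocal imaging or quenching of external fluorescence.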